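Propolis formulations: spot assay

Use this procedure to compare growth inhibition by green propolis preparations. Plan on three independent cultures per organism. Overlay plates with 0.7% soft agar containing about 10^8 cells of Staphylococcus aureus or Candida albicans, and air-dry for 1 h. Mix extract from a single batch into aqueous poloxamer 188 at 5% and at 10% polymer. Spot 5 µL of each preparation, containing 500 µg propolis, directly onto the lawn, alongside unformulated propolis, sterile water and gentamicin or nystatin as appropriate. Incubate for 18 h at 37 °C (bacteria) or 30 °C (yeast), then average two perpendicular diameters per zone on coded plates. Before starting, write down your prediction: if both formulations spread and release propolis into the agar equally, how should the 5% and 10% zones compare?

Let's start with what sets the edge of a zone. Active compounds move outward from the spot while the lawn grows, and the edge falls where their concentration is just enough to stop growth in time. Both spots carry 500 µg of the same extract onto the same lawn. If spreading and release are equal, we get the same concentration profile, so any difference would need the polymer to act on the cells.

Could it? Poloxamer is a surfactant, and some surfactants damage membranes. We are applying 250 or 500 µg per spot, and it becomes more dilute as it enters the agar. To shift the edge, it would have to inhibit growth, or appreciably sensitise cells, at that diluted concentration. But poloxamer 188 is nonionic, about 80% polyethylene oxide, and mild enough to be used to protect cultured animal cells. We wouldn't expect it to clear either S. aureus or C. albicans. A polymer-only spot would document that cheaply, and should look like the water spot.

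We might also wonder about solubility, since 500 µg in 5 µL is 100 mg/mL and much of the resin will probably be suspended. We should mix well before pipetting. In practice, more polymer could change how much dissolves or how far the drop spreads, but those are the very things our prediction holds equal.

So we write down that the 5% and 10% formulations should give the same zone diameter, within measurement scatter, for each organism. The bacterial and yeast zones needn't match each other, and neither formulation has to match unformulated propolis. If we do see a reproducible difference between 5% and 10%, we should look first at spreading and release.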